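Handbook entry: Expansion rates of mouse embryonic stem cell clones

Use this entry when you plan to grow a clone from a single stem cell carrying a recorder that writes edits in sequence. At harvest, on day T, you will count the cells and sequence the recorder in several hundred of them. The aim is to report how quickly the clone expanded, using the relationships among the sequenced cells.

These effects are known in HEK293T with DNA Typewriter and unproven in stem cells, so treat the steps as a starting point.

1. Infer topology and times together in SciPhy, with origin T, because re-dating a frozen UPGMA tree more than doubles HEK293T growth estimates.
2. Estimate the sampling fraction, because fixing it at the counted value lowers constant-rate estimates.
3. If step 1 is unaffordable, multiply UPGMA branches by T/root height and fit a birth-death-sampling model, which preserves plausible HEK293T growth.
4. Accept the net rate r when exp(rT) roughly matches your count.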